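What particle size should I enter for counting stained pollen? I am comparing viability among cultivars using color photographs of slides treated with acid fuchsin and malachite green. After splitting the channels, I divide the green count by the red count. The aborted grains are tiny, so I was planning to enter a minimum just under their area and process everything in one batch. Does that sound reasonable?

Use that value for red only. In certain cultivars, viable grains bear small stained blobs, probably extruded cytoplasm, that appear in green alone. Your setting could count them as viable without adding to the total, consistently flattering those cultivars.

Measure real viable grains across your cultivars and put the green minimum just beneath the smallest. You will lose no aborted grains, because red counts them. Evidence for the size of the improvement is thin, so run both green settings and inspect what vanishes. It should be blobs, never whole grains.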